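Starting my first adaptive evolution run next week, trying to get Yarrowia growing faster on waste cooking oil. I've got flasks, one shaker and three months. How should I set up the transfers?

I'd run four to six independent lines, each in 25 mL of minimal medium in a 250 mL baffled flask, at 28°C and 200 rpm. Use 1% oil as the sole carbon source and 5 g/L ammonium sulfate, buffer to pH 6, and cover any auxotrophies. Set aside one batch of oil for the whole experiment.

Transfer 1:100 in late exponential phase, probably every two days initially, diluting further as growth improves. Ten weeks gives roughly 230 generations, leaving time to compare isolated clones with the ancestor.

Mix well before transferring, because cells cling to oil, and wash samples before reading OD. Carry an uninoculated flask, check for contaminants and filaments by microscopy, and freeze glycerol stocks at the start and weekly, so a mishap only costs a few days.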